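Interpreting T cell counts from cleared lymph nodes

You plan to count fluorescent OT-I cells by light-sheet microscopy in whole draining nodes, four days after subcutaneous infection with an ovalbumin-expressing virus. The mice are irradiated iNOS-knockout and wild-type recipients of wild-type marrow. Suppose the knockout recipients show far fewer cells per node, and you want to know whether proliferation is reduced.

Imaging, like cytometry, counts the result of both recruitment and division. These knockout recipients fail to trap lymphocytes, and their low counts reverse the roughly twofold day 4 excess in intact knockouts.

1. Add uninfected animals of every chimera type.
2. Count total cells in a fixed set of nodes, and compare infected-to-uninfected ratios between hosts irradiated together.
3. Check the direction of the OT-I difference against intact knockouts, even if nodes swell.

If knockout recipients swell clearly less, or the directions conflict, report cell abundance and leave proliferation out of the conclusion.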